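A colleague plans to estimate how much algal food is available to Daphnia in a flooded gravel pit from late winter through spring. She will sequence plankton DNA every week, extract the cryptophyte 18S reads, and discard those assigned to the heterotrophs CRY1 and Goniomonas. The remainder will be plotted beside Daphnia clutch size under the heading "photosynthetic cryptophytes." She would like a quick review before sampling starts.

That heading could credit algae with food they never supplied. In spring plankton, plastid-free cells that bind a cryptophyte probe can abound, mostly outside CRY1, while cryptophyte reads bear chiefly algal names. Such cells might be relatives sharing those names, or unrelated flagellates picking up the probe.

She should count and measure plastid-bearing cryptophytes in a Lugol-preserved portion of each sample. On six to eight dates spanning the bloom, she should compare counts with filtered reads, as shares of matching taxa and sizes. Unless they move together, clutch size gets plotted against counted biovolume.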